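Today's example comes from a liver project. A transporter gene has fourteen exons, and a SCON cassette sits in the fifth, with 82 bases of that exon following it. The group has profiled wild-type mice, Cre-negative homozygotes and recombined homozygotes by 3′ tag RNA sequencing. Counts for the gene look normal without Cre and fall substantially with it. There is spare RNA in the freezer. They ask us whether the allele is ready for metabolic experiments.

Look at where those reads land: at the transcript's tail, nine exons from the insertion. They cannot tell you whether the 82 bases are present. Call that stretch B. The cassette has a strong donor that can reach past B and join exon 6. It may do so in some messages before Cre. Cre removes the branch point but leaves the donor, so at an affected locus essentially every message then loses B. Your sequencer counts them anyway.

Start on paper. Eighty-two is not a multiple of three, which is good, but translate the skipped message and confirm an early stop. An in-frame skip could discard the cassette's stops and leave a working transporter, and you would want another site.

Now thaw the RNA for the measurement that matters most. In all three groups, run qPCR across the junction of B with exon 6, and across a distant junction. Subtract the reference gene's Ct, then the wild-type ΔCt, and calculate 100 × 2^(−ΔΔCt). If B gives the lower percentage, suspect skipping.

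Next, see the molecules themselves. Pair an exon 4 primer with primers in exons 6, 7 and 8, since one pair can miss an isoform. Skipping subtracts 82 bases, while retention adds 189 before Cre or 55 afterwards. Sequence the weak bands too. Those shared with wild type are probably native isoforms.

Look for rare retention with a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. A product reaching only B could be excised RNA, and true retention does not exclude skipping.

What do you tell the group? A B deficit before Cre suggests partial impairment, so phenotype both wild-type and Cre-negative controls. After Cre, absent B plus a frameshift fits a null despite remaining counts, though they should confirm protein loss. Experience differs between labs, and nobody knows how common this is, so check your own allele.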